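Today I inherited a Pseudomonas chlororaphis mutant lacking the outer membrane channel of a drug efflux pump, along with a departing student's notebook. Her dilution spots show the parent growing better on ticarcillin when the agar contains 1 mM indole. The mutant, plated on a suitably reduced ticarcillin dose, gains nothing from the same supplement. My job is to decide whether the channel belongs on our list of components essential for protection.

What stands out is that an efflux mutant received only its parent's indole dose. Such mutants can be protected by less, although the evidence is qualitative and mainly from P. aeruginosa. I will check by running both strains at 0, 0.1, 0.25, 0.5 and 1 mM in separate containers, with and without each strain's ticarcillin dose. Failing that, I will try 0.05 mM, 2 mM if tolerated, and adjacent drug levels. The channel makes our list only if no tolerated dose protects and restoring the gene brings protection back.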